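A behavioural scientist might assume that a mouse kept alone will attend more closely to other mice, and learn more from seeing them receive shocks. In fact, isolated C57BL/6J observers freeze less during their own later conditioning. The reason is unknown.

An algal geneticist might likewise assume that broth in a diatom's growth plates is irrelevant to later DNA transfer from bacteria. Yet it increases the colony yield, possibly by changing the cells' physiology. Each assumption overlooks a lasting effect of the preparatory period.

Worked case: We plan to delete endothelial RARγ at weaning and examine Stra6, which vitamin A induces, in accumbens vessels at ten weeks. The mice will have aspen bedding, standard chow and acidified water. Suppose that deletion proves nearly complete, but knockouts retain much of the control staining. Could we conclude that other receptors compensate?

This design also has a preparatory period, the weeks before deletion. Just as housing conditions the observer and broth the diatom, vitamin A-rich chow conditions the vessels, inducing Stra6 while RARγ still works. That expression lasts for weeks, probably through protein persistence, so the result could not distinguish compensation from a remnant.

To test dependence, hold the target down, delete the receptor, and then challenge. Remove dietary vitamin A from embryonic day 14. Treat both genotypes with 2 mg tamoxifen daily for three days at four weeks, return the vitamin at 14,000 IU/kg at five, and collect at six. Expect restored staining in controls and very little in knockouts. Attribute to other receptors only what rises above still-depleted mice despite verified deletion.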